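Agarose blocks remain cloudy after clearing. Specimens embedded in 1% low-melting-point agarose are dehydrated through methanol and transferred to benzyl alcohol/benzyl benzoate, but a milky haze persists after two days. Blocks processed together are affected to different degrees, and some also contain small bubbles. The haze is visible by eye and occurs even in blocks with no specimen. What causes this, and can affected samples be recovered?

The haze is almost certainly residual water, and most samples can be recovered. Benzyl alcohol/benzyl benzoate (BABB) tolerates very little water, so any left in the gel separates into tiny droplets that scatter light. Cloudy blank blocks rule out the specimen, while variation within a batch usually reflects block size or crowding during dehydration.

The likeliest cause is too few or too short methanol changes, followed by methanol or BABB that has picked up moisture. Less often, the agarose was incompletely dissolved, which gives specks or streaks. To distinguish these, cut a cloudy blank in half. A milky core indicates incomplete exchange, whereas uniform or surface haze suggests wet solvent. Confirm by processing small blanks through old and freshly opened solvents side by side.

To recover samples, return them to fresh anhydrous methanol, using at least ten to twenty block volumes with gentle rocking. Make four or five changes over two days, then transfer to fresh BABB for one to two days, changing it once. Use tightly capped glass containers and handle both solvents in a fume hood. Simply leaving blocks in the old BABB rarely helps. Try one specimen first if they are stained with NBT/BCIP, since prolonged solvent exposure can fade the signal.

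The bubbles are probably air trapped during casting or released when methanol and water mix. Small ones away from the specimen can be trimmed off or tolerated if they lie above or below the imaged region. If they obstruct the view, or haze persists, wash out the BABB with methanol, rehydrate gradually, carefully remove the agarose and re-embed.

For the next batch, dissolve the agarose completely in water, since buffer salts can precipitate in methanol. Filter it and hold it warm until bubbles escape. Trim blocks to a uniform size, then dehydrate through 25%, 50% and 75% methanol and at least three absolute changes, including one overnight. Clear a spare blank first to check that the batch is dry.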